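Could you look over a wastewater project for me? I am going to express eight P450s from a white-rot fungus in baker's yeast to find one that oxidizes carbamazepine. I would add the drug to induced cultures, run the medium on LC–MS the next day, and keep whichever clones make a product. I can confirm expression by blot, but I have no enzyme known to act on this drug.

Keep the feeding screen, but give its negatives a second test. With plant P450s in yeast, cultures can miss herbicide oxidation that microsomes reveal, and the reverse also occurs. That is a risk for your fungal enzymes, though not an established behavior, and a blot cannot exclude it.

1. Feed cultures for 24 hours beside an empty-vector control. Borrow a known carbamazepine-oxidizing P450 if you can, since activity on another compound would not validate your blanks.
2. Unless that control or one of your clones gives clear product in the medium, prepare microsomes from the negative clones.
3. As starting conditions, mix 250 µg microsomal protein with 200 µM drug in 100 µL of 50 mM Tris-HCl, pH 7.5. Add NADPH to 1 mM and hold at 28 °C for 20 to 120 minutes. Include empty-vector and no-NADPH tubes.
4. Quench with an equal volume of acetonitrile:hydrochloric acid (99:1), omitting the acid if your expected product is acid-sensitive, and run LC–MS.

Pursue any clone that gives product above controls in either assay. If both are blank, examine drug stability and cell extracts before recording no activity detected under those conditions.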